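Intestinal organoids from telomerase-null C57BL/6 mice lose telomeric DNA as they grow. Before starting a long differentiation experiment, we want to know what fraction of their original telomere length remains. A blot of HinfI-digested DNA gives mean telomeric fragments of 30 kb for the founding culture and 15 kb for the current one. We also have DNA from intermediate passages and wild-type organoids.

Dividing 15 by 30 treats the entire fragment as telomere. However, HinfI cuts far inside the mouse subtelomere, so mean fragment length is M = S + T, with a fixed nontelomeric stretch S and a repeat tract T.

The probe binds only repeats. Equal DNA masses contain about equal numbers of ends, so total lane signal I is proportional to T. Substitution gives M = S + kI, and extrapolating to zero signal reveals S.

Accordingly, measure all the digests fluorometrically, load them equally on one pulsed-field gel, denature and probe. From background-corrected intensities ODᵢ at sizes Lᵢ, compute I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ), then fit the line and confirm that it is straight. Cross-check the shorter samples on a constant-field 0.7% gel, which better captures small fragments.

The fraction remaining is (15 − S)/(30 − S). With S near the expected 10 kb, about a quarter remains, although the raw sizes suggest half. Carry the intercept's uncertainty into that fraction, and use nanopore sequencing if S approaches 15 kb.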